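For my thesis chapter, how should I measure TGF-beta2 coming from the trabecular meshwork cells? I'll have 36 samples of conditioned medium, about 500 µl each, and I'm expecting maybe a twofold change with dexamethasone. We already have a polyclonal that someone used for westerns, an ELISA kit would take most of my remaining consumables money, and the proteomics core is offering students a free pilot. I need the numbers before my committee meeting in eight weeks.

Buy the ELISA. A western will struggle to quantify a twofold change, and discovery proteomics may miss such a scarce cytokine. I'd only rely on the core if they already have a targeted TGF-beta2 assay.

Your 36 samples in duplicate plus standards take 88 wells, leaving one strip to check dilutions first. Choose a TGF-beta2-specific kit with removable strips and order now.

Most TGF-beta2 is latent, so acid-activate and neutralize as directed, correct for that dilution and report total TGF-beta2. Collect in serum-free medium if possible, since serum contributes its own, and include an unconditioned medium blank. Spin the samples, freeze aliquots at -80 °C in low-binding tubes, and normalize to cell number or lysate protein. Run everything together by week five, comparing dexamethasone with vehicle within each donor.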